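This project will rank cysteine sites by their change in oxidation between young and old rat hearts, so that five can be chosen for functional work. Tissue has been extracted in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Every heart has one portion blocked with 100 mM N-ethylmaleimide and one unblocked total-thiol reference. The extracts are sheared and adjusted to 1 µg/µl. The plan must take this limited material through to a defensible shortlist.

All extracts will enter SP3 magnetic bead cleanup at their existing pH of 6.0. Raising it to match general protocols could introduce thiol oxidation or exchange that distorts the ranking. We will budget for roughly 90% capture in both blocked and reference portions, since arguments from charge repulsion or native solubility greatly overstate the loss of denatured protein in ethanol.

**Capture.** Each 200 µl portion will receive 2 mg of carboxylate beads in 40 µl, followed by 400 µl of absolute ethanol, with five minutes of mixing after each addition. A two-minute separation and two 80% ethanol washes will precede downstream labeling and digestion.

**Quality control.** Performance is not established for every tissue, so one pair will go first. We will calculate loss as supernatant concentration × supernatant volume ÷ input mass, using matrix-matched calibration. Values well beyond 10–20% will prompt checks of assay background, ethanol proportion, bead quantity and residual long DNA. Peptide recovery will be logged separately and may be near half.

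**Ranking.** Each site's oxidized signal will be divided by its total-thiol signal. Sites will be ordered by the age difference in that ratio, with uncertainty estimated across animals.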